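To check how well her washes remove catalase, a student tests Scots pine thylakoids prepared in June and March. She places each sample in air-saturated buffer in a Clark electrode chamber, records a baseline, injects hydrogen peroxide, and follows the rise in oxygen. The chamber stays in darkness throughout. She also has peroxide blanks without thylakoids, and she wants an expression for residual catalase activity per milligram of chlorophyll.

The observed slope equals catalase production plus background, minus any light-driven uptake. That last term distorts photosystem II assays of illuminated pine thylakoids, which consequently need nitrogen purging. Her chamber stays dark, so the term is zero and air-saturated buffer is suitable.

Subtracting the baseline from the initial slope, then subtracting the likewise corrected peroxide blank, leaves production, s, in nmol/mL/min. Activity in µmol O₂ per mg chlorophyll per hour is therefore s × volume (mL) × 60 ÷ chlorophyll (µg). She can compare June and March directly.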